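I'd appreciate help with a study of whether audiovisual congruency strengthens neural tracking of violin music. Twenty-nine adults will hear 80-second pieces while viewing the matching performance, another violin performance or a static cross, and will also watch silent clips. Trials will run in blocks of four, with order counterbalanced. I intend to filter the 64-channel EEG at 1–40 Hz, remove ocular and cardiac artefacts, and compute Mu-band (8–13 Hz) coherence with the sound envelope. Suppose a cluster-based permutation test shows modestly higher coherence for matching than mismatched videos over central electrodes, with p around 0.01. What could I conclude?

Let's start with what the comparison holds constant. Both conditions give us violin sound and a moving violinist, and order is counterbalanced. Provided the same pieces and equal amounts of data enter each, what changes is whether the movements fit the sound.

We might wonder whether people simply attend more to a matching performance. Attention can strengthen tracking, and it also alters 8–13 Hz power, which enters the denominator of coherence. But a mismatch can attract attention as well as lose it, and if matching movements help listeners follow the music, that is one route by which congruency works. For a rival explanation we would need something independent of the match, such as consistently duller videos in the mismatched condition. With comparable performances, we have little reason to expect that. Comparing band power and the static-cross condition will help us describe the effect.

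Next, the matching video carries information about the envelope, so could a purely visual response add coherence? It would need appreciable motion locked to the sound at 8–13 Hz. Most bowing and body movement is slower, and we would expect a visual response to be strongest posteriorly. That makes it a less likely source of a central effect, and we can check by computing coherence between the silent-clip EEG and the envelope of the unheard soundtrack.

Finally, we should be careful with the name Mu. Auditory cortex projects strongly to central electrodes, so this location and frequency do not establish a sensorimotor source, and the cluster test does not fix the effect's exact boundaries.

We could therefore conclude that matching video modestly strengthens 8–13 Hz tracking of the violin envelope relative to mismatched video, most evidently over the central scalp. Whether attention mediates it remains open, and the static cross will tell us whether matching helps, mismatching hinders, or both.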